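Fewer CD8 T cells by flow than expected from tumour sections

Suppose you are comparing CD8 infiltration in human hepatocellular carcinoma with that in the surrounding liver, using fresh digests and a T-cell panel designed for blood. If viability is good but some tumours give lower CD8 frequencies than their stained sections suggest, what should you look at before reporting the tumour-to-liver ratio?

A ratio reported now could understate infiltration if the panel has CD14 in its dump channel. Some true CD8 T cells in human liver carry CD14, and they are more frequent in hepatocellular carcinoma than in the tissue around it. The dump therefore takes more from one side of the ratio, and pairing the samples does not cancel the loss.

1. Find out how CD14 was recorded. If it had its own channel, regate the files. If it shared one with other markers, you cannot reliably recover the lost cells and will need to stain again.
2. Rebuild the panel with CD14 alone on one fluorochrome. Do not fill its place in the dump with CD36, HLA-DR, TLR2 or TLR4, which would remove many of the same cells.
3. Apply an Fc block. Gate viable CD45+ cells of lymphocyte size, and be strict about singlets, as attached monocytes also give a CD14 signal.
4. Select CD3+CD8+ cells that are negative for CD4, CD19 and CD56. Plot CD14 within that gate, drawing the line from a fluorescence-minus-one control.
5. Test a few tumour and liver pairs prepared in your usual way. Findings vary by laboratory, and some preparations hold very few of these cells. Compare CD8 frequency, and cytokine positivity if you measure it, before and after excluding CD14-positive events. This shows how much of your shortfall the dump can explain.
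6. Measure function directly if you intend to describe it. These cells are strong cytokine producers in liver, but that is not established within the carcinoma, and in melanoma CD14 appears on a subset that makes fewer cytokines.

Calculate the final ratio with the CD14-bearing single CD8 T cells counted in both tissues.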